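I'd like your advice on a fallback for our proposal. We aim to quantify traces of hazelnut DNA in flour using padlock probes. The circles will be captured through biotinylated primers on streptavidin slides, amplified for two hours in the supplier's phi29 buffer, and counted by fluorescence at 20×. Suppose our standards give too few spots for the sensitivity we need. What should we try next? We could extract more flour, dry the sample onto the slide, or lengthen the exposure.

Before supplying more molecules, ask whether the ones already there would be counted. Any assay that scores separate objects needs each to stand clear of the background. The same label smeared over a larger patch may vanish, or show only as a few disconnected peaks.

In the supplier's buffer, rolling circle products spread across streptavidin glass in just this way. Hazelnut DNA could be recognised, and its circles captured and copied, yet go unscored, leaving you to blame the extraction. More flour would feed the same loss, and a longer exposure wouldn't mend the shapes. Drying is a poor bet too, with only about 1% detection.

The change to make, preferably from the outset, is 15% PEG 4000 during amplification. It gives close to one bright, round spot per captured circle. It probably lets the DNA coil instead of clinging to the surface, though that is unproven. Compaction oligonucleotides sound as though they should do the same, but they yield far fewer spots and add nothing alongside PEG.

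Combine 27.75 µl of water, 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 10 units of polymerase in 1 µl. Incubate sealed and humidified for two hours at 37 °C, and wash twice before staining.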